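Flow cytometry is used to confirm that a depletion treatment has removed its target cells. In inflamed lungs, however, conventional dendritic cells can disappear while inflammatory ones accumulate, leaving the overall dendritic cell count almost unchanged.

Biofilm staining is meant to measure bacterial attachment. Because it adds the ring at the air surface to the film underneath, a large ring can bury a real response below. Each assay hides a change by adding unlike things.

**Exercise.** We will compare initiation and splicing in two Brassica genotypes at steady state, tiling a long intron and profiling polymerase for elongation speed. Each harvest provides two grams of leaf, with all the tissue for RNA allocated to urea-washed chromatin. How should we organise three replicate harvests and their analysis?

**Solution.** Ask what else enters each reading, since opposing contributions can sum to no trend. Nascent RNA corresponds to the conventional cells or bottom film. Excised introns (lariats) correspond to the inflammatory cells or ring. If retained and slowly degraded, their 3'-weighted signal could offset the nascent decline, making faster splicing resemble reduced initiation in every replicate.

Retention is unproven here, so reserve tissue from each harvest for total RNA tiling. Analyse the calibrated control first. A 5'-to-3' decline implies degradation faster than elongation, so a rising total RNA ratio between mutant and control would mean slower rather than faster splicing. Then fit both fractions with a lariat term and one retained fraction, using replicate errors.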